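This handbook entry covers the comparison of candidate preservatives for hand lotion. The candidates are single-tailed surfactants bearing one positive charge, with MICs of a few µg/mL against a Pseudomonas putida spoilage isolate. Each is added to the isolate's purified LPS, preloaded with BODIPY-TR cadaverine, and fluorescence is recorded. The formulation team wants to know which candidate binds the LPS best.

A single generous dose could make the best binder look weak, probably because surfactant–LPS micelles quench the displaced probe.

1. Titrate one candidate to four times its MIC with LPS, because LPS-free blanks can miss the downturn. It may begin near twice the MIC, but that estimate comes from limited E. coli evidence.
2. Test one eighth, one quarter, one half and one times the MIC, since responses can come early. Go lower if the pilot peaks sooner.
3. Compare equal molar doses on rising segments only. Report declining points separately, because they can understate binding.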